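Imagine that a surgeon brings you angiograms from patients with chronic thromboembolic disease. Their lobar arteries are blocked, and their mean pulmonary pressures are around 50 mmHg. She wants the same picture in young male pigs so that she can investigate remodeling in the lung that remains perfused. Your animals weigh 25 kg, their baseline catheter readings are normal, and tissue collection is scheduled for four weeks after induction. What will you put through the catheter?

Grab clot or beads and you will probably hand her mild disease, because clot disappears and beads scatter distally. Long silk, unaided, makes central plugs that last. Flush size 0 strands, each 15 cm, one by one with saline, about 15–30 per session. Work left, right, left, a week apart, leaving the right cranial lobe open. Stop as mean pressure passes 40, 45 and 50 mmHg respectively, or sooner if circulation falters or occlusion is complete. Expect about 50 at collection, and some deaths. Evidence is limited, so check your first animals angiographically.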